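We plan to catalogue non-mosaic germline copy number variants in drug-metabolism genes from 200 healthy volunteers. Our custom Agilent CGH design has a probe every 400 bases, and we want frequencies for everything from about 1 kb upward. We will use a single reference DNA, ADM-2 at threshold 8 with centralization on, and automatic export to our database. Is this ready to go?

Best answer: Your pipeline discards candidates on one number before anyone has seen them. When that number rewards a property that some real cases lack, the losses pile up in one class, and the survivors give a distorted picture. Drug modellers risk this when they keep only receptor models that hold a molecule in its familiar pose. They can throw out their best screening model, possibly because an oddly shaped pocket suits other compounds.

Your favoured property is length. The ADM-2 score rises with the square root of probe count, and your 1–2 kb variants have only two to five probes. Such variants often scrape past 6, while broad, shallow artifacts can exceed 8. Using 8 can halve the true calls while barely improving precision, and your catalogue would make short variants look rarer than they are.

Switch to threshold 6 with Fuzzy Zero off, and accept two-probe intervals. Require an absolute mean log2 ratio above 0.3, with a third of the probes (two in a three-probe call) reaching +0.5 or −0.8. Check that known small variants survive, since large controls pass any setting, and review all profiles by eye before export.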